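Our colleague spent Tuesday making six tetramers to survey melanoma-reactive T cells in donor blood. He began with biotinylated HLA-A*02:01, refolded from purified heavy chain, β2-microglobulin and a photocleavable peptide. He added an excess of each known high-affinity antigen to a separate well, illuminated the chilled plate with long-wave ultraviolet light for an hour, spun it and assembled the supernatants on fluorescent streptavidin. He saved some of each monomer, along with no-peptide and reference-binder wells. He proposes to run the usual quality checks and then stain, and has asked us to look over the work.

**Review:** His schedule is sound, and he can continue as proposed.

An hour of loading is a concern when peptide has to push the chaperone TAPBPR off an empty class I molecule, particularly mouse H-2Dd. Chaperone that is still bound survives washing and weakens staining, which is why such material is loaded overnight and examined on a gel. His starting complexes, however, contained only heavy chain, β2-microglobulin and a light-sensitive placeholder. The light cuts the placeholder, its fragments leave and the new peptide takes their place. No TAPBPR was ever present, and an hour is a normal exposure for this reaction.

The remaining work is routine.

1. Test the saved monomers in an ELISA that captures on streptavidin and detects β2-microglobulin. Peptides that have rescued the complex should give signals well above the no-peptide well and near the reference binder.
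2. Quench unoccupied streptavidin in the tetramers with biotin, so that reagents used together cannot pick up each other's spare monomers.
3. Centrifuge each reagent just before use to pellet aggregates.
4. Find a working dilution by titrating on cells of known specificity where these are available. Include an irrelevant-peptide tetramer produced by the same exchange.
5. Stain cells from HLA-A*02:01-positive donors, adding a viability dye and antibodies to CD3 and CD8. Exclude monocytes, B cells and doublets.
6. Collect enough events to see rare populations, and judge each against the irrelevant control from the same donor. Confirm doubtful populations with the same specificity in two colours.
7. Keep the reagents cold and protected from light between sessions.

Any peptide that fails the ELISA should be checked for solubility and identity. Those that pass need no further loading.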